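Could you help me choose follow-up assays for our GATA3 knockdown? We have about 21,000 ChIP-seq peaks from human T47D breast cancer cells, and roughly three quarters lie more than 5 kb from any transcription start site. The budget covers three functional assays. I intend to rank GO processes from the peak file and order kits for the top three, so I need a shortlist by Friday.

Your shortlist depends on which genes receive those distant peaks, because enhancers can skip neighbors. Give peaks within 5 kb of a start site to the nearest gene. For the others, use pooled ChIA-PET, CAGE and DNase links, keeping enhancers at their original widths, since padding more often hurts than helps. Crucially, give every unlinked peak to its nearest gene too. Catalogs are patchy, and dropping those peaks could push real processes off your list. Then run Poly-Enrich and choose three distinct processes passing FDR < 0.05 as hypotheses to assay.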